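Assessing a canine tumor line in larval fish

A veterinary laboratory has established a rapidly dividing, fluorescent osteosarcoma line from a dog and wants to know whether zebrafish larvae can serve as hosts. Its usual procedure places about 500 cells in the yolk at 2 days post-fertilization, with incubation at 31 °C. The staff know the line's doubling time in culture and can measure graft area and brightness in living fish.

A single yolk endpoint cannot settle this question. Yolk grafts may enlarge, remain unchanged, or regress, and a line that fails there may grow readily at another site. An endpoint can also conceal temporary growth. Mouse B16 melanoma at 31 °C, for example, can increase by roughly two thirds over three days, or more than double after selection in soft fibrin, before dropping abruptly at 5 to 6 days post-fertilization. That pattern belongs to one model, and experience across laboratories is mixed. The canine curve must be measured directly.

Begin with a pilot comparing the yolk with the perivitelline space, using one cell preparation and one temperature. Photograph the larvae every day through the intended endpoint, since early growth does not exclude later loss. These two choices matter most.

Next, define burden B as projected tumor area multiplied by mean fluorescence intensity, added over all deposits. Establish that B is proportional to known injected cell numbers. Plot 100 × B(t)/B(0), marking both larval age and time since injection.

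Let the curve determine the summary. Where a peak appears, specify that day before the main experiment, and express net growth as B(peak)/B(0) and persistence as B(final)/B(peak). One fitted rate would confound proliferation with loss. Where no peak appears, use B(final)/B(0).

Investigate a decline by comparing vehicle with dexamethasone at a dose found tolerable in the pilot. This drug prevents the B16 drop, suggesting host immunity, but it acts too widely to identify a cell type. If the decline continues, examine drug effectiveness, larval health, and reporter retention.

Finally, tally distant foci independently, because a shrinking graft can still spread. To assess vessel exit before substantial division, inject the pericardial cavity and calculate the extravasated fraction of total tumor area in the tail at 12 hours.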